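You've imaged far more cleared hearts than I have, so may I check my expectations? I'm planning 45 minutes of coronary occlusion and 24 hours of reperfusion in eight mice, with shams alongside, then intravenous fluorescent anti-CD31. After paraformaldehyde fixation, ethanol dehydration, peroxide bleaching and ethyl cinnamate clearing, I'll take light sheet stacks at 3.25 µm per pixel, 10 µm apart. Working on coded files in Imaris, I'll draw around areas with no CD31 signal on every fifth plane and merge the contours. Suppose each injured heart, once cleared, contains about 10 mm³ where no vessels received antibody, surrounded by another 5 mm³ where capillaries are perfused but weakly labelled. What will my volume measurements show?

I start with what makes a vessel bright: antibody has to reach it through the circulation and bind its endothelium. A region that received none will lack the capillary pattern, while perfused but weakly labelled tissue will retain a faint network. Drawing around absent signal should therefore select the core and leave out the rim.

Could the tracer's judgement blur that distinction? Treating the core as a sphere, I get a radius of roughly 1.3 mm and a rim about 0.2 mm thick, or some 60 pixels. A consistent boundary error of 30 µm would shift the volume by roughly 0.7 mm³, somewhat more for a flattened, irregular lesion. To reach 15 mm³, I would have to call the whole rim empty despite its visible capillaries. I would expect modest differences between tracers, and contours every 50 µm are ample for a lesion millimetres across.

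I also wonder what else could supply or hide signal. Muscle autofluorescence could brighten the core, but it would not resemble a branching capillary network. Haemorrhage or poor clearing could cast shadows over faint vessels, but peroxide bleaching reduces haem absorption, and residual shadows tend to follow the light path. Because the antibody arrives through the blood, diffusion into fixed tissue cannot create a false dark centre. With no injury, I would see capillaries throughout the wall, which the shams will check at comparable depths.

So I expect your measurements to show about 10 mm³ per injured heart, with tracing differences of roughly 1 to 2 mm³, and close to zero in shams. The surrounding 5 mm³ should appear dim but vascularised and fall mostly outside your contours. I would report the result as CD31-negative volume in cleared tissue, and trace the weak rim separately if you want its size too.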